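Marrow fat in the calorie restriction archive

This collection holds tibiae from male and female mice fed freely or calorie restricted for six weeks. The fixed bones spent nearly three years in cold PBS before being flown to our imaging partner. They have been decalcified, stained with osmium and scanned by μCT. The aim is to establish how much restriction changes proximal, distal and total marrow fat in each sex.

1. Record storage time, transport and batch. Long storage and flying are suspected, though unproven, causes of cortical rupture.
2. Before contouring, inspect every bone's cross-sections blind to diet, with the faint cortex visible. Label it ruptured if a split wall accompanies missing or escaping marrow. This step matters most, because an emptied proximal shaft looks lean and can hide the diet effect even when distal staining is excellent. Sparse stain or narrow vascular canals alone do not count.
3. Apply one threshold within the cavity, dividing regions at the tibia-fibula junction. Fat volume is voxel count × voxel volume. Dividing by marrow volume cannot repair losses, since the emptied space still counts.
4. Tabulate ruptures by diet, sex and handling, because uneven rates can also create differences.
5. Compare ruptured with intact bones within sex and diet to locate the loss. Expect lower proximal and total fat but similar distal fat.
6. Base proximal and total results on intact bones, since no correction factor exists. Groups without any yield only lower bounds.
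7. Keep undamaged distal regions if step 5 supports it. Show ruptured bones separately and give sample sizes per region, so exclusions are visible.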